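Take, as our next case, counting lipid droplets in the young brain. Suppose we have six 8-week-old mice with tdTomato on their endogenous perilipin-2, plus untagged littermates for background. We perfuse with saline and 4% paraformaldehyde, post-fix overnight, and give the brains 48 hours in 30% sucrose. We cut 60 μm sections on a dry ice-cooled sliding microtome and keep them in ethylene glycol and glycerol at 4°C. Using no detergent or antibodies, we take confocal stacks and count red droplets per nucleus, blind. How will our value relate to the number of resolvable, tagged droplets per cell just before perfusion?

I need each droplet to stay in place, stay separate and keep enough red coat to be seen. The saline flush is too brief for much lipid turnover. Paraformaldehyde does not fix the neutral lipid core, but it crosslinks perilipin-2 and the surrounding cytoplasm, caging the droplet. It may dim tdTomato somewhat, although this bright protein normally survives overnight fixation well.

Freezing is my first real concern, since ice could tear coats or force droplets together. To change the count substantially, it would have to destroy or merge a sizeable share of them. Here the tissue is already fixed, and two days in 30% sucrose limits ice crystal growth. Droplets in young brain are mostly small, and even a distorted core should leave a crosslinked fluorescent spot. The blade may smear those at the cut faces, but I can count within the interior of a 60 μm section.

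Next I wonder about the storage solution. Ethylene glycol and glycerol are alcohols, and some processing fluids extract or fuse droplets. These two are very polar, however, and are poor solvents for triglycerides and cholesteryl esters, especially in a cold aqueous mixture. Closely touching droplets might occasionally merge, but many would have been unresolvable anyway. Detergents and lipid solvents, the serious threats to core and coat, are absent. Any shrinkage changes volume without changing the ratio of droplets to nuclei.

Finally, autofluorescent granules could inflate the count, but lipofuscin is sparse at eight weeks, and the untagged littermates reveal that background.

I therefore expect the background-corrected value to approximate the number of resolvable, tagged droplets per cell before perfusion, with perhaps a slight undercount of the dimmest ones. I would use an aqueous mountant and count droplets and counterstained nuclei in the same interior volume, giving an average across the cell types in that region.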